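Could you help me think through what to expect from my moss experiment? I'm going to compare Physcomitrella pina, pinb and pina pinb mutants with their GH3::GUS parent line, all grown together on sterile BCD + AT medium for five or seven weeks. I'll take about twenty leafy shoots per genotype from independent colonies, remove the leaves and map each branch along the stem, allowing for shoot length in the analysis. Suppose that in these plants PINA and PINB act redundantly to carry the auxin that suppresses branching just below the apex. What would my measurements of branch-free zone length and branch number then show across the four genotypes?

I'll start with what the materials might do besides their intended jobs. Ammonium tartrate favours chloronemal growth and can affect when leafy shoots appear, while weeks on agar bring some drying and nutrient depletion. To mask the phenotype, those conditions would have to nearly abolish branching or release it everywhere. BCD + AT supports ordinary leafy shoot development and supplies no hormone, so I expect mainly shared effects on shoot size, which the analysis allows for.

The GH3::GUS background also gives me pause, because GH3 enzymes conjugate auxin. However, the reporter uses the promoter to drive GUS, so it adds no such enzyme, and all four genotypes share it.

Then there is leaf removal. Wounding can trigger regeneration in moss, but new branches would take days to appear, whereas mapping follows dissection directly. Forceps could detach tiny buds, and the double mutant's leaves may handle differently, but losses would have to be concentrated near its apex to erase the difference. With careful dissection, that seems unlikely.

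So, under the stated redundancy, I expect pina and pinb each to resemble the parent, because the remaining transporter covers the loss. The pina pinb double should have a shorter branch-free zone, with its uppermost branch closer to the tip. It should also carry somewhat more branches for a given shoot length, though this difference may be small because only the region near the apex is released. Zone length should be the clearer measure at either age, and raw branch counts need not rise if double-mutant shoots are shorter.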